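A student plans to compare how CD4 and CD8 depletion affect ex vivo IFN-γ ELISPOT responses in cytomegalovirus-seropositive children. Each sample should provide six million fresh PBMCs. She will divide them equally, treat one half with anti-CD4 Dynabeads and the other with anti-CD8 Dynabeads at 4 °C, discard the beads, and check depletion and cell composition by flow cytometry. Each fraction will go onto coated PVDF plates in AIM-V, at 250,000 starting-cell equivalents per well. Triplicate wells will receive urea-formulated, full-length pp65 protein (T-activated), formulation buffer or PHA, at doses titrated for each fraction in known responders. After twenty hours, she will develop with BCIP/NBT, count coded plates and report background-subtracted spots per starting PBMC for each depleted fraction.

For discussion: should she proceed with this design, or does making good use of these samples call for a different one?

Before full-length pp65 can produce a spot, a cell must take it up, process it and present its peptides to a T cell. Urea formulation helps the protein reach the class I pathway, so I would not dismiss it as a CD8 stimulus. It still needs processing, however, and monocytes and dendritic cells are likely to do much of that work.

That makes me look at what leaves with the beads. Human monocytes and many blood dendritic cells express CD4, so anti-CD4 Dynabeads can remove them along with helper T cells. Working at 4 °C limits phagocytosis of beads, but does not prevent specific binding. However, monocytes carry much less CD4 than helper cells, her composition check would expose a serious loss, and titration in known responders tests presentation in each fraction. The greater danger would come from saving blood by plating bead-bound CD8 cells alone, with almost nothing to process full-length protein. Her unbound fractions avoid that, and nine wells need only 2.25 million of each half's three million cells.

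The result will show how much pp65 response remains after each depletion, and which leaves less under these conditions. It will not give percentage reductions from intact PBMCs or count every pp65-specific T cell, but she proposes to report neither. I would proceed as planned, with both depletions and 250,000 starting-cell equivalents per well.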